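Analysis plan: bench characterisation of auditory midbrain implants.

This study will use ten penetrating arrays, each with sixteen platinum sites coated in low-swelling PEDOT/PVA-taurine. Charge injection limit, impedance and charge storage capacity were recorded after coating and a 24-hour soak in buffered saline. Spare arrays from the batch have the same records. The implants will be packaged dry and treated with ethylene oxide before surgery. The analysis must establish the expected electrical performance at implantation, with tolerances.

The charge injection limit will be measured again after sterilisation, aeration and full rehydration, and this value will serve as the baseline. Processing is expected to reduce the limit, so the existing records could exaggerate safe charge. Stable charge storage capacity will not be accepted as a substitute, because it can initially persist while the limit falls.

1. Each site will receive charge-balanced biphasic pulses, with the original saline conditions and phase width.
2. Polarisation will be calculated as the voltage ending the cathodic phase minus the immediate access voltage. Current will be increased until polarisation reaches −0.6 V against Ag/AgCl.
3. The limit will equal that current × phase width ÷ geometric area.
4. Sites will be averaged within arrays, and each array's after-to-before ratio reported. Expected values and tolerances will come from sterilised arrays only.

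Evidence for the decline is limited and its cause is unresolved, so spares that are only dried and rehydrated will be tested alongside. Because saline results do not establish tissue limits, polarisation will be rechecked after implantation at the intended pulse width.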